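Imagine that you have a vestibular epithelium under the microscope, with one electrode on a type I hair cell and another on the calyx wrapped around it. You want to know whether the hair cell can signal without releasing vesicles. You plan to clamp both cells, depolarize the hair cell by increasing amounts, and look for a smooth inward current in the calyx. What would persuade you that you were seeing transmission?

You might say that the current should be locked to the step, grow with it, and have fast and slow phases. Yet you can get all of that from a hair cell pipette that has lost its seal. It happens in some pairs, at least, in the crista of young mice, near room temperature with potassium in the pipettes. The probable culprit is the huge current, tens of nanoamperes, leaving an open tip.

So look at the presynaptic electrode first. Turn off leak subtraction and whole-cell cancellation, because they hide what you need to see. Hold at −100 mV and step 10 mV each way. You want a seal better than 100 MΩ and the transients that come from charging a membrane. Next, go from −130 to 0 mV in 10 mV increments and plot the raw current. You want the curvature of voltage-gated channels. Run your protocol, and then do both checks again.

What does outright failure look like? You have about 10 MΩ, so Ohm's law gives about −10 nA at your holding potential. The transients are gone, and the plot runs straight through the origin.

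There is one exception to remember. If you put 4-AP in the hair cell, with or without TEA, you have blocked most of its voltage-gated current, so judge by seal and transients alone.

The calyx can offer an extra hint. With both electrodes held at −100 mV, an intact response builds gradually and drops sharply when the step ends. Matching jumps at the start and end should worry you.

Could you just leave potassium out? That has not been shown to be safe. The cause might be a voltage shift outside the calyx, which any cation could produce. For the pair under your microscope, then, whatever fills the pipettes, call the response transmission only if the hair cell electrode passes both times.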